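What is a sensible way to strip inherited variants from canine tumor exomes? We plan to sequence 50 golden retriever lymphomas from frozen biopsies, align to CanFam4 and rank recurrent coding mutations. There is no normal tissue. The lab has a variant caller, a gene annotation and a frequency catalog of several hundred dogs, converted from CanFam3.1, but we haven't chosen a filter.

Best answer: Without normals, you will be deciding what is inherited by looking it up in someone else's collection. A failed lookup is ambiguous. The allele may be scarce, or the process that built the collection may have been unable to record it. Software often treats both as a frequency of zero.

Any ordinary retriever allele that your catalog never called, or lost in conversion, would survive in many dogs and rank as a lymphoma driver. In human GRCh38 exomes, replacing an old gnomAD release with a newer one can remove about a quarter more coding variants at a 5% cutoff, probably in part because of conversion and calling differences. That figure may not carry over to dogs, but it justifies a check.

Build the filter so that absence is never taken as evidence of rarity. Normalize the calls, annotate with current CanFam4 catalogs and a breed panel, and leave unmatched entries marked as missing. Remove anything above your cutoff in any source. Run the same calls against the old catalog alone, and see how many of the additional removals had no entry there. Finally, genotype your most recurrent survivors in healthy golden retrievers.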